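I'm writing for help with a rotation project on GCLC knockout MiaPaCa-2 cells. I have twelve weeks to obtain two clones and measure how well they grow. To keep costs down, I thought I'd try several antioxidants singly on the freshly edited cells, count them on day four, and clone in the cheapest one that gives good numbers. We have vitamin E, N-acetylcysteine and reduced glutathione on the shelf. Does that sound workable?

Skip that pilot, because it would favor a medium that fails at cloning. Glutathione alone carries these knockouts through four days but gives almost no colonies. Vitamin E and N-acetylcysteine don't rescue them at all, and without supplements most die in three to four days, partly by a caspase-dependent route.

Buy β-mercaptoethanol and use it at 100 µM together with 3 mM freshly dissolved reduced glutathione, in DMEM with 7.5% FBS. Together they largely prevent death. Sort single cells into this a day after transfection, and budget for slower growth than wild type. Confirm your two clones by sequencing and immunoblotting, then plate 1,000–3,000 cells per 60 mm dish for 5% Giemsa staining at days 10 and 17.

Save the vitamin E for a withdrawal test, as results differ between labs. Compare 10 µM vitamin E alone, plain medium and the combination by propidium iodide after 72–96 hours, borrowing an xCT knockout as the ferroptosis control. You should see your clones protected only by the combination, so finish the rotation using that medium.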